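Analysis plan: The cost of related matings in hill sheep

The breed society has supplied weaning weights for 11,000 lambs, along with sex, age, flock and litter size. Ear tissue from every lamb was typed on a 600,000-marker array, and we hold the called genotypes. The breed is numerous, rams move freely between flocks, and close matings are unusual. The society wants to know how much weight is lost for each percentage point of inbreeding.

The customary regression on F_UNI understates depression caused by rare recessives, because incidental homozygosity at common markers behaves as measurement error. Only about var(F_ROH)/var(F_UNI) of the slope survives, and least in outbred stock.

We will instead regress weight on F_ROH, the fraction of the sheep autosomes in homozygous runs beyond 1.5 Mb, adjusting for recorded covariates and relatedness, and divide the slope by 100. The run-calling settings come from humans, so we will first revalidate them for sheep. Support is mixed, and harmful alleles may be commoner in livestock, so a joint fit will test which measure carries the effect.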